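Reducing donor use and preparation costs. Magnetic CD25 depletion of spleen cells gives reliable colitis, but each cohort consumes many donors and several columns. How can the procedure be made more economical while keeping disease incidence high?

The biggest saving is usually a lower cell dose, which cuts donors, beads and columns together.

1. Compare your current dose with half and a quarter in small groups. Aim for about 3 to 5 × 10^5 viable CD4+CD25− cells per recipient, accepting possibly slower onset.
2. Pool peripheral and mesenteric lymph nodes with the spleens, and use surplus sex-matched colony mice.
3. Titrate the antibody and beads, and load columns near their rated capacity, filtering first to prevent clogs.
4. If columns still dominate costs, try biotinylated anti-CD25 with column-free streptavidin beads.

Check residual Foxp3+ cells after each change, since Treg carryover lowers incidence. Adopt the cheapest version that matches your current histology scores, and step back up one dose if incidence falls.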